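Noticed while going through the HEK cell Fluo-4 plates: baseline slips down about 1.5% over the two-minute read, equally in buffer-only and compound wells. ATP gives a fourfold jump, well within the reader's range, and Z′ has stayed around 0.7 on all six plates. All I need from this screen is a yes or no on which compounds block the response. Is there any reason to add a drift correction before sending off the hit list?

No, send the hit list as it is. A 1.5% slip is tiny beside a fourfold ATP response, and because it is the same in buffer and compound wells, normalising to each plate's controls already takes care of it. A little bleaching or dye loss is normal with Fluo-4, and a Z′ around 0.7 on all six plates shows that you have ample separation for a yes or no call with the drift included. Just state your hit cutoff and note that the baseline fell about 1.5% across wells and was left uncorrected.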